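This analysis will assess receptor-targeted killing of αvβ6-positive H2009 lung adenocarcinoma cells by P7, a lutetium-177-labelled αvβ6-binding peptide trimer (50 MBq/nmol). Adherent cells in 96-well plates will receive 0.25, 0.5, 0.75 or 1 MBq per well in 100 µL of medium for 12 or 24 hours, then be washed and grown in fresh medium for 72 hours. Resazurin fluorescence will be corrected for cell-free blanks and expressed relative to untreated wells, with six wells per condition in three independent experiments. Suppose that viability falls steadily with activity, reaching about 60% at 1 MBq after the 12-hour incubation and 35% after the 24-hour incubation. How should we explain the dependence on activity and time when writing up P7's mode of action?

If I credited this killing to receptor targeting and proved wrong, what would I have missed? Untreated wells lack both bound and free radioactivity, so they cannot reveal irradiation from the medium.

I can roughly size that. Lutetium-177 deposits about 0.15 MeV per decay, so 1 MBq in 100 µL delivers around 0.85 Gy per hour. The medium is about 3 mm deep, beyond the beta range, and cells on the bottom receive about half that rate. That gives roughly 5 Gy in 12 hours and 10 Gy in 24, enough to plausibly explain 60% and 35% viability without any binding.

Could bound peptide still dominate? The wells contain 50 to 200 nM P7, probably saturating for a high-affinity trimer, so receptor loading should change little while the medium dose rises fourfold. Ten thousand cells with an assumed million receptors each would bind only about 0.1% of the 20 pmol in the top wells. Retained peptide keeps irradiating after washing and may contribute, but it poorly explains the steady activity dependence.

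I would therefore write that viability falls with cumulative radiation dose, probably delivered mainly by unbound P7, and that these data do not establish receptor-targeted killing. To test targeting, I would compare matched activities of non-binding lutetium-177-DTPA and receptor-blocked P7, with unlabelled peptide alone to check for effects on adhesion. I would also wash after about one hour, cutting the medium dose to roughly 0.4 Gy, and measure clonogenic survival. Only killing beyond those controls should be credited to targeting.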